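A gasdermin D blot is meant to tell you whether cells have cut this protein into its pore-forming fragment. But macrophage-like cells infected with mycobacteria can make two fragments of almost equal size, only one matching that form. Measure them together and you overstate activation. The general difficulty is that a place on a gel can have several occupants, and we credit the one we came for.

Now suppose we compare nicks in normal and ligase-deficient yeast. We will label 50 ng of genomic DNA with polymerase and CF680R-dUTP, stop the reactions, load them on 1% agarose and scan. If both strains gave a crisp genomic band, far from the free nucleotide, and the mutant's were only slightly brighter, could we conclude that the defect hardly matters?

We would again be assigning a whole band to its expected occupant. Labeled DNA corresponds to the pore-forming fragment, and the second occupant is fluorescent impurity from the CF680R-dUTP stock, which comigrates with genomic DNA. It inflates both readings and pulls their ratio toward one. If background equaled the normal strain's true signal, a real doubling would look like 1.5-fold, and we might dismiss a substantial defect.

The protein fragments call for a better-resolved gel, but this intruder can be removed beforehand. Repeat the labeling and pass every stopped reaction through a P30 gel-filtration spin column before loading. Include no-DNA and no-polymerase controls, which should come out nearly blank, and compare the strains per microgram of DNA recovered.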